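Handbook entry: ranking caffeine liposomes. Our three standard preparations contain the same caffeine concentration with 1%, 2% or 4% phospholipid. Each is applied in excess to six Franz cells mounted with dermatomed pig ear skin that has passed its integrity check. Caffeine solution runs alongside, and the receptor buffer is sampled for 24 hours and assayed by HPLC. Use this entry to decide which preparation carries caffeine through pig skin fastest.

1. Identify the barrier. In a release test, vesicles can associate with a synthetic filter and make a lipid-rich preparation look falsely slow, which calls for comparing filter materials. These cells contain only skin, and its interaction with the liposomes is part of what you want to measure. Proceed with the ordinary permeation analysis.

2. Correct for sampling, because each withdrawal removes caffeine. Use Q = (CV + vS)/A, where C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the exposed area.

3. Fit the straight part of Q against time for each cell, since an excess dose allows a steady state. The slope is the flux, and the time intercept is the lag.

4. Compare mean fluxes with confidence intervals, allowing for the source animal, because skin varies between pigs.

5. Report the order as a skin permeation ranking. No extra runs on synthetic membranes are needed, since they would answer a different question.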